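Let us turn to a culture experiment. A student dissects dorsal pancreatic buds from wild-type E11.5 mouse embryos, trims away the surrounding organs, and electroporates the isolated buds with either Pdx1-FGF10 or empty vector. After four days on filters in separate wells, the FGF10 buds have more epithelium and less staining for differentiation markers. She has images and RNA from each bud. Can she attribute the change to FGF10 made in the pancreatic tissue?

These measurements arise because some cells take up DNA, activate the promoter and secrete FGF10 onto their neighbors. To identify the source, then, we ask which cells received the construct.

In a transgenic embryo, that can include cells throughout the body. Early lung uses Pdx1 weakly and briefly, and FGF10 seems able to keep those progenitors around, turning a passing trace into lasting production. If she had injected zygotes, I would tell her to expect lung expression and to section every lobe.

But look at the order of her steps. She isolated the pancreatic buds first and added DNA afterward. The donors were wild type, and there is no lung in the dish. No related organ ever had the construct to express.

So her straightforward reading is right, and she can finish in the usual way. She should confirm transgene RNA with a no-RT control to exclude plasmid carryover, measure epithelial area and marker-positive fractions blind to treatment, and compare with the empty-vector buds across several litters. She has no additional organs to collect.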